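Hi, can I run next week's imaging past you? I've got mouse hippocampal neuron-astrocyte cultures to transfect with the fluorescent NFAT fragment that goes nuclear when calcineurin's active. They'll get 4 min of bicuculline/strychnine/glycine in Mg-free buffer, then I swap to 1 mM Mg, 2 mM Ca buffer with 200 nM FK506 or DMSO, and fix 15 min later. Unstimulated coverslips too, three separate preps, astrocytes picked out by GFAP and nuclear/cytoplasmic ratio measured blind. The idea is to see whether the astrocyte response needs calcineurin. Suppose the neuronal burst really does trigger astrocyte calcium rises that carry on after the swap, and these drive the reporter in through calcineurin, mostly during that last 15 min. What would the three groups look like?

Both stimulated groups get the same four minute burst before FK506 or DMSO arrives, so I start with a well-matched trigger. The drug cannot have weakened the initial neuronal activity, and the buffer swap and solvent are shared.

What might not cancel is an effect of FK506 on the continuing astrocyte calcium rises. It binds FKBP12, which can modulate calcium release channels, and it also reaches the neurons. To mislead me, though, it would have to suppress those rises enough to stop NFAT entry on its own. I would expect modest modulation at 200 nM, whereas calcineurin inhibition at that dose is strong and acts directly on the step that sends this reporter into the nucleus. Under your supposition, some calcium suppression would push the result in the same direction anyway. Calcium imaging with the drug would tighten the mechanistic claim, but I see no reason to change the prediction.

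I also wonder about timing, because FK506 needs to enter the cells, and reporter already in the nucleus leaves fairly slowly. If most import happened during stimulation or immediately after the swap, the block would look weak. But you are supposing that it mostly happens over the following 15 minutes, and this permeable drug should act within roughly a few minutes. I would therefore allow for a small residual rise.

I expect unstimulated GFAP-positive astrocytes to show mainly cytoplasmic reporter and a low nuclear/cytoplasmic ratio. Stimulated astrocytes given DMSO should have a clearly higher ratio, with some variation between cells. Stimulated astrocytes given FK506 should sit well below the DMSO group and close to the unstimulated level, perhaps slightly above it because of early import. That pattern would support a requirement for calcineurin in the astrocyte NFAT response.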